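Falling nicotine readings from successive heated-tobacco sticks are easily mistaken for an analyser settling down. In fact, condensate in the lines and filter probably soaks up nicotine and releases it late, so the later readings understate yield.

Likewise, salmon mucus collected on cotton seems poor in antibody, probably because the fibres keep some, while medical wipes preserve that antibody but lose another protein. Both measurements depend on what the sample touched on its way to the detector.

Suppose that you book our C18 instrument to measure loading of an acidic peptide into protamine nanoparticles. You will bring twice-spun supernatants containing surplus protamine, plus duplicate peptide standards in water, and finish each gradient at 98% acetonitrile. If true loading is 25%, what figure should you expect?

Your analyte, too, must travel past surfaces that can detain it, to a degree that depends on its company. Our flow path stands in for the cotton, and your peptide may arrive late like nicotine, by a whole injection. This happens especially without protamine, so your standards are most exposed and loading may read low. For illustration, a 10% loss confined to standards would give about 17%.

Your final solvent step may not prevent this carry-over, and starting with clean lines won't make the vials behave alike. Please spike every standard and particle-free supernatant with equal protamine, starting at 75 µg/mL added, and check that each stays clear. Include a protamine-only blank after the highest standard, where the peptide peak should be negligible.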